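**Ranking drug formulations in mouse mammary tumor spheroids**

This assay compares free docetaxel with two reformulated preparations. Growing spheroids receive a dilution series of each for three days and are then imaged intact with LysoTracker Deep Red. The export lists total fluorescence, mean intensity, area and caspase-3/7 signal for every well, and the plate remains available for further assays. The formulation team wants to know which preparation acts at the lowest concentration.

A hasty ranking would treat brighter spheroids as more stressed and so favor the weakest preparation. Deep Red labels the living outer layers, and its total falls as viable tissue is reduced.

1. Stain with 20 nM dye and read all wells at one time near the uptake plateau, around eight hours, so that loading is comparable.
2. Plot total fluorescence relative to each matching vehicle and expect a decline. Arrest can lift mean intensity slightly, but smaller size outweighs this.
3. Take each downward phase's EC50 halfway between its top and bottom, and rank corresponding phases. Reduced growth and killing can form separate steps.
4. Include doses well below those causing visible death, because the signal can halve at severalfold lower concentrations.
5. Inspect mean intensity and caspase signal, because dimming with caspase activation suggests killing, whereas small, bright, intact spheroids suggest arrest.
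6. Measure ATP in the same wells and look for EC50 agreement within roughly twofold. Evidence for this readout covers few models, and carriers that affect lysosomes could distort it.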